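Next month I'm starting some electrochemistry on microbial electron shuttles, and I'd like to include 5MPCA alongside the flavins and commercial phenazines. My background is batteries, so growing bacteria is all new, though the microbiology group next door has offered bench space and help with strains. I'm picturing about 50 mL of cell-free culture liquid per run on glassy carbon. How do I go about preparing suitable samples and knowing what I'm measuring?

Ask your neighbors for E. coli K-12 expressing phzA-G, phzM and phzS frameshifted near nucleotide 998, plus empty-vector and PCA-only controls. E. coli expressing only phzM and fed PCA is another option. The obvious source, a Pseudomonas aeruginosa phzS mutant (biosafety level 2), may release very little 5MPCA. Results differ between labs, so confirm production by LC-MS first.

Make 5MPCA fresh for each run, because it decays to other redox-active products. Shake overnight in LB at 30 °C with antibiotic to maintain the plasmid. Rich broth fouls electrodes, so switch to buffered defined medium if production holds. Centrifuge, filter at 0.2 µm, and measure promptly, keeping samples dark. A 5 mL cell saves material.

Match pH, purge with nitrogen, polish between samples, and run cyclic and square-wave voltammetry. Spike with purchased PCA to identify the precursor peak. Assign 5MPCA only if the signal depends on phzM and tracks the expected LC-MS ion (m/z 239.0815) as samples age. Red color often indicates derivatives, and without a standard, concentrations remain estimates.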